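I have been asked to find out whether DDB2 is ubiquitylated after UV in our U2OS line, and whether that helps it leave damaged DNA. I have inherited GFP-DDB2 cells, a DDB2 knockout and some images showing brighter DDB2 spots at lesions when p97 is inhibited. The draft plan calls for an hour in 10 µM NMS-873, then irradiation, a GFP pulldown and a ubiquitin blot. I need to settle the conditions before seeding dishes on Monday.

First I must take the NMS-873 out of the opening experiment. An hour of it could erase much of the smear I want, probably by tying up ubiquitin in old conjugates before the lamp comes on. MG132 carries the same risk. Those bright spots don't reassure me, since DDB2 can pile up while carrying less ubiquitin.

I'll give 30 J/m² UV-C, harvest at 5, 15 and 30 minutes, lyse under denaturing conditions and digest with nuclease to recover the chromatin fraction. Every treatment gets an unirradiated partner. My readout will be ubiquitin divided by recovered DDB2, relative to unirradiated vehicle.

Labs disagree about this suppression, so I'll then compare vehicle, pretreatment and addition at irradiation. That last option is unproven and stays only if it beats vehicle. If XPC modification and free ubiquitin also fall, depletion looks likely.

For the release question, I'll rescue the knockout with wild type or DDB2 lacking its first 40 residues, which escapes detectable ubiquitylation. Before comparing residence times, I must confirm that the mutant assembles its ligase and still modifies XPC.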